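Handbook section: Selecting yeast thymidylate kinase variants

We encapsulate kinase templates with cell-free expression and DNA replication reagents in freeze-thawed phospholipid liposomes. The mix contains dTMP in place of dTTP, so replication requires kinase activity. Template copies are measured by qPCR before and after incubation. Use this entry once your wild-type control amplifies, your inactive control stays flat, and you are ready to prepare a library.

1. Make the membrane from DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. Despite their charge, nucleotides may escape and feed inactive neighbors, even at one template per liposome. Cholesterol lowers permeability.

2. Encapsulate each control separately. Incubate them alone and mixed 1:1 after the final thaw, with external DNase. This is the decisive test, because controls in separate tubes cannot feed each other, while premixed DNA can share a liposome.

3. Use template-specific qPCR to calculate A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. Greater inactive amplification in the mixture than alone indicates cross-feeding.

4. Replicate with and without cholesterol, since protection is partial and 30% is a starting point based on one enzyme. Choose the best A_active/A_inactive in the mixture that leaves enough active DNA to recover. If feeding stays high, dilute or sequester escaped product and retest.

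5. Confirm enrichment with premixed templates. If it drops, lower the DNA concentration to reduce co-encapsulation.

6. Schedule several rounds, because each multiplies the active-to-inactive ratio only by roughly the enrichment factor.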